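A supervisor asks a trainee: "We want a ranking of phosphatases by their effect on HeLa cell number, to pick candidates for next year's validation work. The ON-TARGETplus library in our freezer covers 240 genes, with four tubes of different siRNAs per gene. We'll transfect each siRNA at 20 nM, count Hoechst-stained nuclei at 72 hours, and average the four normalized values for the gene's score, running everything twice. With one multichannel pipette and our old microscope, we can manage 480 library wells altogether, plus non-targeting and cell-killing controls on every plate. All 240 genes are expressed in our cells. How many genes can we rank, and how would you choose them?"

As written, each gene takes four siRNAs in duplicate, or eight wells, so 480 wells would cover 60 genes. Expression gives us no way to narrow the list, and choosing by known biology would favour familiar phosphatases while leaving three quarters of the library untested.

Before choosing, though, I would ask what the separate wells buy us. We plan to average the four values into a single score, so the ranking would not use their agreement. Mixing the four siRNAs in one well also gives one score per gene, and 240 pools run twice take exactly 480 wells.

A pool is not numerically the same as that average, and labs have reported mixed results on whether it ranks genes as reproducibly. At 20 nM total, each siRNA is present at 5 nM, and a weak one could dilute a strong one. However, effective siRNAs generally work well at that concentration in readily transfected HeLa cells, and ON-TARGETplus reagents are routinely used as pools of four. Off-target toxicity is the larger concern, since one bad sequence could lower a pool's cell count without our knowing which was responsible. But it would also distort an average, the lower individual dose tends to reduce such effects, and we are only selecting candidates for validation. A false hit can be removed next year, whereas a gene we never screened cannot be recovered.

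Pooling does require 960 transfers from the stock tubes, which is tedious but is done only once and supplies both runs. The number of wells to transfect and image stays the same, as do the controls on each plate.

We can therefore rank all 240 genes, with no need to choose. I would pool each gene's four siRNAs at 20 nM total and run two independent transfections. Some top hits may well be off-target, so I would keep the remaining stocks separate and begin validation by testing those candidates' siRNAs individually.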